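A membrane chemist would assume that a freshly coated filter is safest kept wet, since drying collapses its pores. Yet a never-dried coating of molybdenum disulfide sheets can peel off in water, probably because it never made close contact with its support.

Biologists who print gene-delivery vectors as tiny islands likewise expect rinsing to keep them clean. Instead, a rinse around the time of cell seeding can increase mixing, possibly by sweeping vector or cells onto neighbouring islands. In both cases, an apparently careful step seems to shift lightly held material.

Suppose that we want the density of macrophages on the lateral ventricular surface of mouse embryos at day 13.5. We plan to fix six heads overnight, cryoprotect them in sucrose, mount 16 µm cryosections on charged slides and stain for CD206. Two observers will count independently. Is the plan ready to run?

These cells also lie on an open surface, and must pass through several liquids before anyone sees them. Such handling can overcome a weak grip, leaving gaps in one place and deposits in another.

The ventricular lining is the support here, and the macrophages are its coating. Some will vanish like the film, and others will pile up on the glass. Both observers would underestimate density and mistake attached cells for floating ones.

Slide mounting does not protect these cells, and because staining requires washes, they need a cover. Embed the brain in agarose with its ventricles closed and cut 500 µm vibratome slices. Gently drop fresh agarose onto each, let it set under a coverslip, remove the coverslip and stain through the gel. Count away from the cut faces, where density and position should be close to those in life.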